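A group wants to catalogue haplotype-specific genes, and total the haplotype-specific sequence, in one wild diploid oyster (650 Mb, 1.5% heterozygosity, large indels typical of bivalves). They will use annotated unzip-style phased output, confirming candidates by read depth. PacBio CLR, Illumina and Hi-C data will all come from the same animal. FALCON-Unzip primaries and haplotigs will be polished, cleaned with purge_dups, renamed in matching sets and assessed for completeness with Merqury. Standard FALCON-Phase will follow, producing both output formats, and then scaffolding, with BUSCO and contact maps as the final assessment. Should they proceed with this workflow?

Using one animal for all three data types removes the worry that differences between individuals will masquerade as differences between haplotypes. At 1.5% heterozygosity there should be plenty of variants for phasing, and polishing addresses the CLR errors that could create false gene differences. Overpurging is possible, but Merqury follows purge_dups and should reveal substantial losses. Choosing unzip-style output also avoids treating collapsed sequence copied into both pseudohaplotypes as independently resolved.

What concerns me is that completeness is measured before the last step that can remove sequence. FALCON-Phase aligns haplotigs to their primaries to define phase blocks, and haplotigs that cannot be placed acceptably, or that conflict with other placements, can be left out. Matching names establishes which primary a haplotig belongs to, but does not guarantee placement. In an oyster, haplotigs carrying large indels are plausible casualties precisely because they align poorly, and those hold the sequence the group wants to count. Both output formats are built from the retained blocks, so producing both offers no protection.

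The final assessments could easily miss this. BUSCO samples conserved genes, which will mostly survive on the primaries, and contact maps assess the arrangement of what remains. Read depth can reject a false candidate, but cannot confirm a gene that never reached annotation. The catalogue could therefore contain only sound entries and still be substantially incomplete. How much would be lost is unknown, but it is cheap to measure with the Illumina k-mer database they will already have.

They should proceed, adding one comparison before annotation: reconcile the haplotigs entering FALCON-Phase with those in its output, and rerun Merqury on the combined phased primaries and haplotigs. If essentially all sequence and heterozygous k-mers survive, they can continue unchanged. If not, they should recover the omitted haplotigs as an unphased set, annotate and depth-test them with the rest, and include their nonredundant haplotype-specific sequence in the total.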